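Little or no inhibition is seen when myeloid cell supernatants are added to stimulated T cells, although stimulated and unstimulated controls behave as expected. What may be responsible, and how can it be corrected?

Most likely the supernatant is too weak for the strength of the T cell stimulus. Test this first by crossing a stimulus titration with 25, 50 and 75% supernatant, using matched cell-free medium controls. The main causes, likeliest first, are these:

- Stimulation is too strong. Reduce anti-CD3 or beads until about half the cells divide, omit added IL-2 and add supernatant at the start. Compare division index, since percent divided can hide slowing.
- Too little factor is present, or collection is too early. Condition at 2 million cells/mL for 24 hours, check viability and avoid repeated thawing. For human neutrophils, compare 24, 48 and 72 hours: early supernatants can stimulate T cells despite high arginase activity, because arginine depletion takes days.
- The medium masks depletion. RPMI contains about 1.1 mM arginine, so if you suspect arginase, use about 100 µM with dialysed serum throughout, and measure what remains at harvest.
- Suppression needs proximity. Nitric oxide, reactive oxygen species and surface PD-L1 transfer poorly, so use direct co-culture.
- The cells are not suppressive. Resting cells often need activation or T cell-derived IFN-gamma, so try priming and washing them before collection.

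Alongside the titration, run co-cultures at 1:1 and 1:4 myeloid cells to T cells, using plate-bound anti-CD3 because phagocytes ingest beads. If only co-culture suppresses, a transwell helps separate contact from soluble effects. If neither does, while a known inhibitor such as ciclosporin works, the negative result is probably real.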